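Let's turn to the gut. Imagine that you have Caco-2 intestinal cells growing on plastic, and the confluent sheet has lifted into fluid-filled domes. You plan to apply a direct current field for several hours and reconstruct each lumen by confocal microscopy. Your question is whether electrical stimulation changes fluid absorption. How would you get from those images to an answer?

Film the flat sheet along with the domes, and do it in four conditions: field on and off, each with and without the PI3K inhibitor LY294002.

Why go to that trouble? A shrinking dome may be pumping outward, leaking or collapsing. Also, some kidney cell domes deflate in a field while their monolayer migrates, but inflate where this drug stalls it. Whether Caco-2 does so is unestablished, which is why you check.

Try 25 µM first. Take off any silicone stencils, since they can soak up the drug, preincubate for an hour at 37 °C, and keep perfusing that dose. Pick domes with almost motionless surroundings before you see any volumes.

Now read your comparison. If untreated domes inflate in the field, work without the drug. If the treated sheet keeps moving, adjust the dose. If stationary domes shrink, look for leaks. If the drug alone gives equal swelling, don't attribute it to the field. And if stalled domes swell beyond the drug-only ones, report field-driven inflation under PI3K inhibition.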